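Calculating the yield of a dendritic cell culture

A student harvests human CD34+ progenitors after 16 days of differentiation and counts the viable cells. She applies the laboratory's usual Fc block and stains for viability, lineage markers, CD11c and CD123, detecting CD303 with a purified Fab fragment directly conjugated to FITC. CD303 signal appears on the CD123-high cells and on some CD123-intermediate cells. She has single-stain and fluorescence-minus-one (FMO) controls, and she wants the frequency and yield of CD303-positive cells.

In such cultures, CD123-intermediate cells can appear falsely CD303-positive when they capture the staining reagent, probably through the Fc receptor CD64. Capture involves the antibody's Fc region or a cyanine tandem dye, and it can escape both routine blocking and an FMO. Here the reagent is a Fab, which has no Fc region, and FITC is not a cyanine tandem. Neither route is available, so the ordinary analysis is appropriate.

1. Calculate compensation from the single-stain controls, so that light from other dyes is not read as FITC.
2. Exclude debris by forward and side scatter, and exclude doublets by comparing pulse area with pulse height.
3. Select the live cells, and record their number as the denominator. Dead cells must be removed because they take up many reagents indiscriminately.
4. Select lineage-negative, CD11c-negative cells, and plot CD123 against CD303.
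5. Place the CD303 boundary at the upper edge of the FMO distribution. This accounts for autofluorescence and spread from the other channels. Apply the same boundary to the fully stained sample.
6. Count the positive events in the CD123-high and CD123-intermediate regions. Add the counts, and divide by the number of live single cells to obtain the frequency.
7. Multiply that fraction by the viable harvest count to obtain the yield. To compare cultures started at different sizes, divide the yield by the number of CD34+ cells seeded.
8. Report the total and its two components, together with the reagent and gating sequence.

The student can accept the positive cells in both regions as CD303-positive. This describes their surface phenotype. Whether they produce IFN-α, as functional plasmacytoid dendritic cells do, is a separate question for a stimulation assay.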